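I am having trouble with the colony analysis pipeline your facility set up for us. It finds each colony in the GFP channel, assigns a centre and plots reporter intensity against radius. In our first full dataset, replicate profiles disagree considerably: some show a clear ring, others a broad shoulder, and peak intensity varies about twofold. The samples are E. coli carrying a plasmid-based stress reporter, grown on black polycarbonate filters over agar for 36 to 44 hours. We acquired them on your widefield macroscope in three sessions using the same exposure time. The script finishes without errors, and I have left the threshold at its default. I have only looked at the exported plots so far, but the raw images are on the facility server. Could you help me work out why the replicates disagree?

My first suspicion is that the colonies were imaged at different stages. Between 36 and 44 hours a stress ring can move or broaden, and differences between imaging sessions could add to the intensity spread. The plots alone cannot separate these, so start by labelling them by session, age and colony diameter.

Then open the raw images for three ring and three shoulder colonies with identical display settings, and overlay the detected outlines and centres. If a ring is visible in a round colony but plots as a shoulder, the analysis is responsible. Thresholding on GFP can select only the bright region, displacing the centre and smearing the ring. Segment on reflected light if you have it, or outline those six by hand, and plot against fractional radius.

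If the colonies themselves are lopsided, check your strain's motility in soft agar. E. coli can move on a filter even over hard agar, giving asymmetric colonies that blur radial averages. This may depend on the membrane, so test whether a ΔfliC derivative grows rounder on yours, provided flagella are not part of your question.

If brightness groups by session, compare gain, zoom, aperture and illumination settings, since equal exposure does not guarantee equal signal. Exclude saturated images, subtract background and apply flat-field correction.

If the raw patterns really differ, compare colonies of similar age, size and spacing. Dark wedges suggest plasmid loss, so check your antibiotic selection.

For the next run, fix the age to within an hour, and include a reflected light image and a fluorescent reference slide each session. Send me the folder path and colony ages, and we can start with the overlays.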